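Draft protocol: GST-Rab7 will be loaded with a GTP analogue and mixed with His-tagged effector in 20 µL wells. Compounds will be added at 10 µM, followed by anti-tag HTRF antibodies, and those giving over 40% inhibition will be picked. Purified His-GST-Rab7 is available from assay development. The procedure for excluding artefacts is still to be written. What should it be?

Comments: The ready-made control carries the intended target between assays along with the tags. Such a reagent can register the binding being sought, so it cannot isolate detection faults. Rab7 ligands might lower its signal, conceivably by changing association among GST fusions, and be thrown away as false positives.

The protocol should state that inhibition of His-GST-Rab7 without effector does not establish an artefact, and continue as follows.

1. Titrate His-GST-Rab7 to the primary signal. Prepare His-GST at the same concentration, with identical antibodies and buffer.
2. Run dose responses in all three assays, retaining hits until their His-GST results are in.
3. Reject compounds that inhibit His-GST at concentrations comparable to the primary assay.
4. Where His-GST stays flat, measure binding to GST-free Rab7 by SPR or thermophoresis, whether or not the dual-tagged target responded.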